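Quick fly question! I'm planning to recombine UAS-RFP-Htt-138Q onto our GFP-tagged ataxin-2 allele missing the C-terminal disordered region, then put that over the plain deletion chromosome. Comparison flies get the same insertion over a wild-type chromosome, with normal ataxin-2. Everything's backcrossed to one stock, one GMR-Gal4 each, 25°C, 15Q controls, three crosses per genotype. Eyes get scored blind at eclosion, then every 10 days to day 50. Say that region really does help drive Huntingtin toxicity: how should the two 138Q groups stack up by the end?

The eye score begins with GMR-Gal4 driving the transgene, so the first concern is whether the deletion flies simply make less Huntingtin. Both groups carry one copy of the same insertion and one driver at the same temperature. Recombination changes distant flanking DNA but ordinarily leaves the insertion and its surroundings intact, and backcrossing limits other modifiers. Mimicking strong protection would take a substantial drop in expression, which is unlikely here.

The transcript is then translated, a step that ataxin-2 can influence. However, removing the disordered region mainly impairs RNA granule assembly while sparing the structured domains and essential functions. A large general loss of synthesis should also dim the RFP in the 15Q deletion controls. Once made, 138Q protein can stay soluble, be degraded or enter inclusions, and it can disappear as cells die. Late RFP brightness is therefore a poor measure of dose, which is better compared in young flies.

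Finally, cell damage becomes visible as pigment loss and surface disruption. The deletion or GFP tag could affect the eye independently, but the 15Q controls would reveal anything large enough to matter. The experimental flies also have no full-length ataxin-2 to mask the effect.

If the region helps drive toxicity, the deletion flies should have clearly better-preserved eyes by day 50. The two 138Q groups may look similar at eclosion, then separate as those with normal ataxin-2 degenerate faster. Protection may be partial, leaving the deletion flies between the wild-type 138Q group and the largely normal 15Q controls.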